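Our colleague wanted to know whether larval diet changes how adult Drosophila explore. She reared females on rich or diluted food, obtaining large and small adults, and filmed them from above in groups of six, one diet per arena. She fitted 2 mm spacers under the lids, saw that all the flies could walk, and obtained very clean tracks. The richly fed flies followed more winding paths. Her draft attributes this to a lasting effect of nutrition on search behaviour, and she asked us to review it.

The draft cannot yet separate diet from headroom. A 2 mm ceiling makes paths less straight even when flies walk readily, and bigger flies are probably affected more. Using identical spacers therefore does not make the comparison fair.

We recommend repeating it at 3 mm. Any extra identity swaps should matter little if she averages over the six flies and treats each video as one observation. Correcting a few videos will check that. She should also report edge and centre separately, dividing them where the wall's occupancy peak ends, because pooling can conceal central effects.

Size is only the likely explanation for unequal sensitivity, and 3 mm may still confine her largest flies. She should therefore record independent groups from both diets at two heights. For each metric, she should calculate d as the lower-height mean minus the greater-height mean, divided by the larger standard deviation, then regress rich-diet d on diluted-diet d across locomotor metrics. A slope far from one suggests unequal sensitivity, while large d values in both groups suggest that both are confined.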